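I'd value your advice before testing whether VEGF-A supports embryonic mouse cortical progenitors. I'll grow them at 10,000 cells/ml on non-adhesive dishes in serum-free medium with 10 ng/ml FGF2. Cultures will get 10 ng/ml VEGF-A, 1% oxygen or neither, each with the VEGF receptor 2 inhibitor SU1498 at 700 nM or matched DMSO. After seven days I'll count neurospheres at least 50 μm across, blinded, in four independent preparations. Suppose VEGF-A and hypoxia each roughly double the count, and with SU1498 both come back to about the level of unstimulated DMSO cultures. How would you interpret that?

Both stimuli double the count, and blocking VEGF receptor 2 removes the gain. My first question is whether SU1498 just makes spheres grow badly, since progenitors that are sick or responding poorly to FGF2 could miss your 50 μm cutoff. To mimic your result, though, it would have to roughly halve sphere formation regardless of stimulus. That seems unlikely at 700 nM, which is around its biochemical IC50 for the receptor, and landing on baseline in both conditions fits loss of the added signal well. Your design also already includes SU1498 without stimulation. General suppression would halve that count too and leave the twofold stimulation intact, so you can tell the two apart without another experiment.

With that arm near the DMSO baseline, as I'd expect, I would conclude that VEGF-A promotes neurosphere formation through VEGF receptor 2, and that the hypoxic increase needs the same pathway, most likely through VEGF-A made by the cells. That supports a role for VEGF-A in progenitor survival, proliferation or both.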